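Scheduling work on a hit

Uniform conditions favour whichever candidate they happen to suit.

Neuroscientists look for a doughnut-shaped pattern in the activity of real and simulated navigation cells. Selecting the busiest moments favours recordings, probably by catching reliable oscillation peaks. Selecting random moments favours simulations that lack oscillations.

Similarly, enzymatic tagging of open DNA at 37 °C suits unfixed nuclei, while fixed nuclei give stronger promoter signal at 55 °C, possibly because crosslinks protect them. In both cases, an apparent weakness depends on the setting.

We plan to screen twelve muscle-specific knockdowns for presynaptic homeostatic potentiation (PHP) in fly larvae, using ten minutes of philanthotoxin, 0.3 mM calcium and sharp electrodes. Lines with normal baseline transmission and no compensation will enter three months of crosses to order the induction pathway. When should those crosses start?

Genotypes are our candidates, and calcium is our selection rule or temperature. A line that needs more calcium to express PHP would be misfiled in the induction pathway, wasting the crosses.

Even muscle-only knockdowns with normal baselines can lack PHP at 0.3 mM and regain it at physiological calcium. Nobody knows why, and not every mutant recovers, so schedule these tests first.

1. Retest each hit and its control at 1.5 mM, with and without toxin, under voltage clamp at constant magnesium.
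2. For lines that recover, induce at 0.3 mM and record immediately at 1.5 mM.
3. Reclassify fully compensating lines as probable expression defects, then start crossing the remaining candidates.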